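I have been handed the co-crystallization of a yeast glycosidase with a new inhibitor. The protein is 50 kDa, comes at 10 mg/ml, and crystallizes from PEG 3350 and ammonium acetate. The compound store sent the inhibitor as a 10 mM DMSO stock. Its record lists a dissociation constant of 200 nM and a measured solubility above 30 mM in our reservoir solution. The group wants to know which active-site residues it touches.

Before I pipette, I should ask whether this compound will stay dissolved in the drop. DMSO stocks cause trouble when a hydrophobic ligand depends on the DMSO to remain in solution. Dilution into PEG and salt removes that support, and the resulting precipitate can stop crystals from growing. That would be my reason to try a surfactant vehicle.

Here, 0.2 µl of stock in a 2.2 µl drop gives about 0.9 mM inhibitor. It dissolves in the reservoir solution at more than thirty times that level, which leaves plenty of room even after the drop shrinks. It does not depend on DMSO, so I will use the stock as supplied.

I will mix 1 µl protein with 1 µl reservoir, add 0.2 µl stock and seal the wells. The protein starts near 0.09 mM, giving a tenfold ligand excess at a concentration far above the dissociation constant. My usual DMSO-only drop will show whether the enzyme tolerates the solvent. Once I have diffraction data, I will check an omit map before listing any contacts.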